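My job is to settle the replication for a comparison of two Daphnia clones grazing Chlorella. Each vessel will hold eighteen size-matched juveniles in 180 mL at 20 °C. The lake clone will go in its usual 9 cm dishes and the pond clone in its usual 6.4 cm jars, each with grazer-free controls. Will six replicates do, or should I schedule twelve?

Each group comes with its own container. If the container influences behaviour, its effect is folded into the group difference, and replication only makes that mixture more precise.

The ratio of water depth to diameter works out near 0.3 for the lake clone and 0.9 for the pond clone. The pond animals will be handicapped, probably by more upward swimming and resting, and I could report a genetic difference that doesn't exist.

At equal volume, taller and narrower water lowers both swimming speed and clearance, while oxygen and control counts look normal. So I'll fix the glassware before the sample size. Both clones go into 9 cm dishes filled to 2.8 cm, with equal food and mixing. I'll begin with six grazed dishes per clone and six controls, and use their scatter to decide whether I need twelve.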